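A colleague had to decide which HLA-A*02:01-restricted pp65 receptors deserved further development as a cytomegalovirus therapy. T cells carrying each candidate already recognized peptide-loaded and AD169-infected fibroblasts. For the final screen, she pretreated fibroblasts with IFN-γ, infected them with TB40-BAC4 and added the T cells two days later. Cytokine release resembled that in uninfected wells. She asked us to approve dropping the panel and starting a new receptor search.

Keep the receptors for now. This design can leave useful pp65-specific cells at background, even with pretreatment and without US2, US3 and US6. The remaining US11 probably suffices once AD169's unusually large pp65 supply is gone, so success with AD169 promised little here. Before choosing, try adding the engineered cells at infection and measuring IFN-γ after 24–48 hours, a format in which clinical-like strains can elicit responses. Experience varies among laboratories, so test timing, dose and effectors one at a time with a single stock. Rank candidates only where recognition is measurable.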